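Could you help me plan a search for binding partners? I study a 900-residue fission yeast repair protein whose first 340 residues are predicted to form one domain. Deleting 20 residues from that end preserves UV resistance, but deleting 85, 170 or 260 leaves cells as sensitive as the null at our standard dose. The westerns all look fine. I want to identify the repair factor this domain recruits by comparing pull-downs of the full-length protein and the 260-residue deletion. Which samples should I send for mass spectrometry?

The customary design compares a working protein with a dead truncation and pursues whichever partners disappear. Its weakness here is that you have not yet shown that repair needs the domain. All your inactive proteins begin partway through it. The stump may misfold, misdirect the protein or inhibit its other regions, none of which a western would reveal. You could lose partners that bind somewhere else entirely, while a protein with no stump would still repair DNA.

I would proceed in this order, and the second step matters most.

1. Check the boundary near 340 against the predicted structure and an alignment of homologs.
2. Remove the whole domain, trying deletions through about 340, 350 and 360 without entering the next fold. Keep the promoter and tag unchanged.
3. Express the domain alone as well, so that both parts get a separate test.
4. Check abundance and localization, but carry mislocalized proteins forward, since they may still function.
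5. Count surviving colonies over several UV doses, because one harsh dose can hide weak rescue. At a dose that resolves it, calculate 100 × (construct survival − null survival) / (wild-type survival − null survival). Plot this against the endpoint and look for a rise after the inactive cuts.
6. Repeat any rescue in independent isolates. Also coexpress the dead truncations with wild type. Inhibition would suggest interference, although a stump could disable only its own molecule and pass this test.

Nobody can give you reliable odds of recovery, so let these strains decide your samples. If a complete deletion rescues, the domain is dispensable for that degree of UV resistance, and an indispensable partner is better sought with the remainder as bait. If all fail despite normal levels and retained binding to a known partner, submit full-length protein, a complete deletion, the isolated domain and an untagged control. Then test candidates against short alanine substitutions at conserved positions in the full-length protein.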